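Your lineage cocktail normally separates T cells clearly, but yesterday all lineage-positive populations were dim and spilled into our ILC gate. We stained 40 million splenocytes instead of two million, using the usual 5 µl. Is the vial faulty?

The vial is probably fine. Twenty times as many cells with the same 5 µl most likely left too little antibody per cell, which would dim every lineage population together.

To check, stain two million splenocytes with 5 µl from that vial in your usual volume. If separation is still poor, check the cytometer settings and any streptavidin step, then send us the lot number and plots.

For 40 million cells, scaling directly means 100 µl of cocktail in twenty times the volume. Less often works, so try 25, 50 and 100 µl in 0.5 to 1 ml. Depleting lineage-positive cells magnetically first will save antibody.

Don't rely on yesterday's ILC counts, as tighter gating won't reliably remove the contaminating cells.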